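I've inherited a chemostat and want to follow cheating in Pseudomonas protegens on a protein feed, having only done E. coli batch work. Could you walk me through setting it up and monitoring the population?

Start with a wild-type run to establish a steady state before adding cheaters.

- Run water first to calibrate the pump and working volume. Then autoclave, with vent filters and a drip break to prevent growth up the feed line.
- Try M9 salts with magnesium, trace elements and 0.5% sodium caseinate, sterilised separately. Confirm in flasks that the wild type grows and a protease-negative mutant struggles.
- Use 28 to 30°C, pH 7 and good aeration, since 37°C is too warm. Protein foams, so have antifoam and an exhaust trap ready.
- Grow in batch until dense, then start at a dilution rate of 0.05 per hour (10 mL/h for 200 mL), rising towards 0.1 if stable. Allow about five volume changes to settle.
- Sample daily from the vessel for OD, CFU and halo scoring on milk agar, counting 100 to 200 colonies. Twice weekly, assay supernatant with azocasein and freeze glycerol stocks.

For a defined invasion, add a marked aprA mutant at 1 to 5%. For spontaneous evolution, expect gacS or gacA mutants, which lose several secreted products together. Aim for three independent runs, plus a casamino acids control.

If density falls, plate before lowering the flow, since cheater takeover and simple washout look alike by OD. Change vessels when wall growth appears, because biofilm continually reseeds the culture.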